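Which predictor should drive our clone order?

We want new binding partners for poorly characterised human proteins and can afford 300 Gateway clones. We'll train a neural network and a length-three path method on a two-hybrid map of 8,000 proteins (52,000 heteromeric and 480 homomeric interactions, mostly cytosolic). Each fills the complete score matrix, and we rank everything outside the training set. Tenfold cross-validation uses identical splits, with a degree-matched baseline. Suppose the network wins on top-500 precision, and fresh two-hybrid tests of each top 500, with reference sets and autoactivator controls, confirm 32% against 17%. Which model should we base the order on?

A confirmation rate of 32% against 17% means 160 hits against 85, far beyond sampling noise, so it comes down to what those extra 75 hits are. Sticky baits could inflate the count, but your autoactivator controls and reference sets address the main assay artefacts. A preference for hubs could flatter a model, but the degree-matched baseline should expose that. Membrane proteins behaving badly in yeast matter little in a mostly cytosolic map.

What those controls leave open is that you fill the complete matrix and rank everything outside training. That includes the diagonal, with about 7,500 untrained self-pairs. In your map, 480 of 8,000 proteins bind themselves, or 6%, whereas 52,000 of roughly 32 million distinct pairs interact, or 0.16%. A self-pair is thus about 37 times likelier to be positive before any modelling. A neural network comparing protein representations can easily learn to favour identical inputs. The path method scores the diagonal through closed three-step walks, so it has no equivalent direct shortcut, although it can rank some self-pairs highly too.

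Homodimers would count as successes in cross-validation and would confirm honestly in fresh two-hybrid tests, passing every control you list. Yet they give you no new partner. They are under 1% of the known interactions, but there are enough candidates to fill a top 500 many times over. If 200 of the network's picks were self-pairs and half confirmed, its remaining picks would have confirmed at 20%, nearly erasing the lead. Those figures are only illustrative, and the advantage may survive intact.

Before ordering, drop the self-pairs from both tested lists and recalculate confirmation rates from the results you already have. Base the order on whichever model wins among pairs of different proteins, with the diagonal masked in the final ranking, and take the simpler path method if they tie. I consider this a substantial risk, and the headline percentages alone cannot tell you which model will win.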